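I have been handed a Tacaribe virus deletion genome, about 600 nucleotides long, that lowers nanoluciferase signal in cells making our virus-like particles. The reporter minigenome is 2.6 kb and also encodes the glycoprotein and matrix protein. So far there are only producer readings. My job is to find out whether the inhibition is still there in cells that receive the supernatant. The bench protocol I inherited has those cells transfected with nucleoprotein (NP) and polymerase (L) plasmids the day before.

That last transfection worries me. The deletion genome probably competes for scarce NP and L, so supplying more could give me bright wells with hardly any inhibition, even if less minigenome was packaged. My primary targets should get no plasmids.

I'll keep NP and L limiting in producers, confirming that halving both lowers the signal. At 72 hours I'll split each supernatant between untransfected and supplemented targets, then read 72 hours later. Within each set, I'll divide signal with the deletion genome by signal without it. A ratio below one in untransfected cells and near one in supplemented cells would point to masking. The evidence for masking is narrow, so both sets are worth running.

Will untransfected cells be bright enough? Their control signal must clearly exceed background from producers lacking L and fall when I dilute the supernatant. If I need helpers after all, I'll scale them to well area, titrate them and repeat the dilutions.

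I'll also measure both RNAs in the particles. Separating reduced delivery from continued competition will take another comparison with matched minigenome input.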